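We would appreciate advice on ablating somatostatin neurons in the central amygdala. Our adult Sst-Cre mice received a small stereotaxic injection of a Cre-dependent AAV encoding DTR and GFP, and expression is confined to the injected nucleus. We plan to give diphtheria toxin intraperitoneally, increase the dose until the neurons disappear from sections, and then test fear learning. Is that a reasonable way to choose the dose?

Yes, it is. Escalating against a brain target becomes misleading when peripheral cells also carry the receptor. With inherited Tmem119-Cre and Cx3cr1-LSL-DTR alleles, for example, lung interstitial macrophages die at a much lower dose than microglia. Somatostatin is expressed in gut and pancreas, but Cre alone does not make those cells sensitive. Your receptor comes from the vector and is confined to the injection site, so you have no need for an organ-by-organ depletion pilot.

Allow about three weeks for expression, then compare vehicle with a few increasing toxin doses. Include toxin-treated Sst-Cre mice given a GFP-only vector to control for surgery, vector and receptor-independent toxicity. Monitor weight and general condition in all groups.

Count Sst-positive neurons by in situ hybridization in matched sections at the intended testing time, and check that neighboring neurons remain. Use the lowest well-tolerated dose that produces adequate loss. Carry the same controls into fear learning, and verify injection placement and ablation in every animal afterward.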